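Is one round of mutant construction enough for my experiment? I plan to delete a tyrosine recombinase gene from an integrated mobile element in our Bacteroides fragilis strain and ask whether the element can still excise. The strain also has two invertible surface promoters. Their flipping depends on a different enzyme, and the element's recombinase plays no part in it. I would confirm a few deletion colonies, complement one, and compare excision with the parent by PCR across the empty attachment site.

An invertible promoter stays in its current orientation once the enzyme that flips it is gone. That is why deleting BF2766 in B. fragilis YCH46 can give mutants with just one ON/OFF combination of its two target promoters. Recovering all four then calls for independent lineages and, if necessary, temporarily restoring the gene on a plasmid.

Your recombinase has no role in inversion, so deleting it freezes neither promoter. Make the ordinary deletion, confirm it, and compare excision in the parent, mutant and complemented strain as you planned.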